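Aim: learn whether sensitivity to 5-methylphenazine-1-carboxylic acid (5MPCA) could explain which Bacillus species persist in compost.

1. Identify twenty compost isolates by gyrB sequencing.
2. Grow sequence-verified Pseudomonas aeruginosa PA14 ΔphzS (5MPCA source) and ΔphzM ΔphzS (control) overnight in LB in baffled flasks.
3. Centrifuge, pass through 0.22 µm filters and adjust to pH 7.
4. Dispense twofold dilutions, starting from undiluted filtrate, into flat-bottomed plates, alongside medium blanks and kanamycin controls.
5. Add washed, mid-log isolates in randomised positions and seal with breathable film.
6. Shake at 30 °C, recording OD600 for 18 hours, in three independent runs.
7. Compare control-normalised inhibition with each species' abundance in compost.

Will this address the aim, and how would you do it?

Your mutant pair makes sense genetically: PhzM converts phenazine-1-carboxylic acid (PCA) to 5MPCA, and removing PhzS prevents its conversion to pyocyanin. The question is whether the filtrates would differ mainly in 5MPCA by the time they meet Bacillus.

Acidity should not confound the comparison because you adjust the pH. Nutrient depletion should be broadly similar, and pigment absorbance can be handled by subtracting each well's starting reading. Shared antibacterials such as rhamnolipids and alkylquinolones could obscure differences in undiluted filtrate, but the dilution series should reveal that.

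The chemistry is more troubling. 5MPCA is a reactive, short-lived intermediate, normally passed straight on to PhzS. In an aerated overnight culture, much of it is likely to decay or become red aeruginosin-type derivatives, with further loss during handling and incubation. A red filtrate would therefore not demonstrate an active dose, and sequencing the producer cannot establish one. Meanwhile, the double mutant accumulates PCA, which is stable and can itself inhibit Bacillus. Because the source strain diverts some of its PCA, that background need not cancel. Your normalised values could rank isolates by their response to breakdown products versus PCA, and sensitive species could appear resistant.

Would any result in the plan reveal that the compound was missing? Growth curves would not, and extra mutants or live colonies would still assume that this strain releases it. Laboratories have had mixed results with phzS mutants, so your filtrate could be usable, but only a direct measurement can show that.

Before screening, I would run positive-mode LC-MS on both filtrates, prepared exactly as for the assay, looking for 5MPCA at m/z 239.0815 within 10 ppm. It should be substantial in the source and absent from the control. Proceed only with batches that pass, attributing inhibition to 5MPCA together with its derivatives. If it is scarce or absent, use freshly dissolved authentic compound, checked the same way. Only then is the comparison with compost abundance worth making.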